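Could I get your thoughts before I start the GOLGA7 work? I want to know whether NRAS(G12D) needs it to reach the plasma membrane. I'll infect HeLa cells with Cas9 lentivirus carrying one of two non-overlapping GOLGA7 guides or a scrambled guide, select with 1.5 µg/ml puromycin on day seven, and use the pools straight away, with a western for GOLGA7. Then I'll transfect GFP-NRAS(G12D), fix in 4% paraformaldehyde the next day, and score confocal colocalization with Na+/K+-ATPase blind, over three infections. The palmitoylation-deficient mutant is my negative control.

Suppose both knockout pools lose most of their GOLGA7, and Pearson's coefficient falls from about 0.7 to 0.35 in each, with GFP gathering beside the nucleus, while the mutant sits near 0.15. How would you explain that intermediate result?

A fall from 0.7 to 0.35 with two independent guides, accompanied by visible redistribution, points to impaired surface delivery. The question is whether any handling step could produce either the fall or the remainder.

Lentivirus, puromycin and transfection reagent can all stress cells, and using pools straight after selection leaves little recovery time. However, the scrambled pool receives the same treatment and retains a coefficient of 0.7. Stress would have to be much greater with both GOLGA7 guides to explain the difference, which is unlikely. More relevantly, puromycin selects for the vector rather than for a null allele. Unedited cells, in-frame edits and lingering protein will leave some GOLGA7 activity.

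Paraformaldehyde immobilizes lipid-anchored proteins imperfectly, and any permeabilization detergent can extract some NRAS. GFP tagging and overexpression can also increase the internal pool. Yet the separation between 0.7 and 0.15 shows that surface localization survives this processing and is readily distinguished. These effects may shift the coefficients, but are unlikely to create a knockout-specific accumulation beside the nucleus.

Finally, the mutant's 0.15 need not be the floor for a complete knockout. That mutant cannot be palmitoylated at all, whereas NRAS in GOLGA7-null cells retains its cysteine and may still be modified and delivered inefficiently. Pearson's coefficient also depends on the whole intensity pattern, so halving it does not mean halving surface NRAS.

The best reading is that NRAS(G12D) needs GOLGA7 for efficient plasma membrane localization and accumulates, probably at the Golgi, without it. The intermediate value most likely reflects residual GOLGA7 in the pools, possibly with some independent delivery. Per-cell values would help separate these: a mixture of control-like and strongly affected cells suggests incomplete editing, while a uniform 0.35 persisting in verified null clones would support an independent route. The images alone do not establish whether palmitoylation or subsequent transport is impaired.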